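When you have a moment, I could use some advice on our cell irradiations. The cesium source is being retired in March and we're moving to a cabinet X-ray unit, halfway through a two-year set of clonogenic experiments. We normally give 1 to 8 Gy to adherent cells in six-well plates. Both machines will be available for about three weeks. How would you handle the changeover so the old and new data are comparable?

I'd use the three weeks for a bridging study, running the same cells on both machines on the same days. Equal doses may not give equal survival, because cabinet X-rays are usually somewhat more effective per gray than cesium gamma rays.

Before the overlap, ask a medical physicist to check both machines in your actual plate setup, using a suitably calibrated ion chamber for output and radiochromic film for uniformity. Choose a well-filtered beam, such as 225 kV with 0.5 mm copper if the cabinet allows, and get close to your cesium dose rate. Record the half-value layer, then fix the shelf height, plate position, backing material and medium volume, since all affect dose at these energies.

For the bridge, seed both arms from one suspension and give 0, 1, 2, 4, 6 and 8 Gy in triplicate wells, with one dose per plate and a sham for each machine. Match the serum lot and time outside the incubator. Do at least three independent runs per cell line, including your key treatment, because enhancement ratios can shift too. Colonies take 10 to 14 days, so expand cells beforehand and do all three runs in week one, leaving time for a repeat. If you have too many lines, prioritize the central ones plus the most sensitive and most resistant.

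Fit linear-quadratic curves and calculate the ratio of doses giving 50% and 10% survival, with confidence intervals. If those intervals fall within a margin chosen beforehand, say 10%, combine the data with source as a factor. If there is a consistent offset, report physical doses alongside the measured conversion. If it varies by dose, line or treatment, analyze the periods separately and compare treatment effects against their own controls.

Finish any nearly complete series on cesium, and never compare controls from one machine with treated cells from the other. On a shared cabinet, check the filter before every run, as the wrong one can change the dose substantially.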